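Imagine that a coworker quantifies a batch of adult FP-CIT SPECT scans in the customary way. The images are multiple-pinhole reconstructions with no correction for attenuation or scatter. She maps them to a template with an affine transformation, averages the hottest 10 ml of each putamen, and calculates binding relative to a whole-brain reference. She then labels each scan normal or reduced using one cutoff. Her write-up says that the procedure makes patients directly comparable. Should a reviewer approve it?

The analysis needs one revision. Although all the brains end up the same size, averaging an identical volume of hottest voxels leaves smaller heads with higher ratios. The effect amounts to about a tenth of the normal ratio per standard deviation of the registration's volume factor, which is enough to move a borderline scan across her cutoff.

That factor, DET, is the absolute determinant of the upper-left 3 × 3 block of the affine matrix. She should use the native-to-template direction, in millimeters and without voxel-size scaling, so that the smallest heads have the largest values. A typical value is 1.4.

She should then multiply the number of voxels in 10 ml by DET^0.6, round it, and average that many of the hottest voxels. For a 2 mm grid, the count is round(1,250 × DET^0.6). The ratio remains (mean / reference) − 1, taken from the lower side.

With her type of images, this cuts the trend roughly in half and separates normal from reduced scans more cleanly. She should rederive the normal limits and cutoff from the new ratios, and then relabel the batch.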